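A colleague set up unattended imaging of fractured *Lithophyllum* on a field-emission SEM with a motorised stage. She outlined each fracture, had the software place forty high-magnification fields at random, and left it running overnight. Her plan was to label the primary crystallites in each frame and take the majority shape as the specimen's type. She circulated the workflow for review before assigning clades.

**Review:** Random fields will land mostly in perithallus, where crystallites tend to look granular, so the vote can misclassify a rhomboid-bearing specimen. Epithallial frames usually share that weakness.

Redraw the sampling regions around hypothallus, at the crust's base or newly formed above buried conceptacles, since its plates keep a regular outline. Aim at walls shared by adjacent filaments, and classify only face-on crystallites in the outermost layer.

Support is only qualitative, and findings elsewhere are mixed. Pilot the revised regions on a sequence-verified sample to learn whether the advantage applies here.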